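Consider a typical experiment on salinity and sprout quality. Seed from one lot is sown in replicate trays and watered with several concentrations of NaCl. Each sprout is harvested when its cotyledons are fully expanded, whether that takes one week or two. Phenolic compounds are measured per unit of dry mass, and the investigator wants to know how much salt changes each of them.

The amount of a compound in a tray is the sum of the amounts in its early and late sprouts. Dividing by total dry mass gives

C = (1 − w)E + wL,

where E and L are the cohort concentrations and w is the late share of dry mass. Pooling treats matched appearance as if it meant E = L, yet their gap can exceed the salt effect.

Label control values 0 and salt values 1. Subtraction gives

C₁ − C₀ = (1 − w₀)(E₁ − E₀) + w₀(L₁ − L₀) + (w₁ − w₀)(L₁ − E₁).

The first two terms average responses that may differ. The third reflects only the changed mixture. Suppose L = 3E and salt raises w from 0.25 to 0.40. Then C rises by 20% although neither cohort changes.

Separating these terms requires E, L and w, so harvest in predefined windows and dry, weigh and assay each tray's cohorts individually. Fit salt, cohort and their interaction, with a random tray effect, and compare doses within cohorts.

The algebra is general, but evidence for large gaps is sparse. A pilot comparing the cohorts' composition and responses will show whether your seed needs splitting.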